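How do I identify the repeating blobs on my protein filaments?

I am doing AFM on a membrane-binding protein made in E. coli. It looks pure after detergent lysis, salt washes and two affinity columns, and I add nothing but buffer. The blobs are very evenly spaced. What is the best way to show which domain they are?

Most people would delete candidate domains until the blobs disappear. However, a deletion also removes whatever the domain was holding. Proteins like yours can apparently retain bacterial lipid through that entire purification, and lipid on evenly spaced sites looks evenly spaced. The support for this is mostly microscopy, so check directly.

Extract each construct and a buffer blank with chloroform and methanol. Use TLC or mass spectrometry to seek phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and leftover detergent. Quantify phospholipid per complex from phosphorus in the washed organic phase, with standards and a recovery spike.

In your scans, be suspicious of blobs that merge, spread into 4–5 nm layers or greatly exceed 1.2 nm³ per kDa of domain after allowing for the tip.

If lipid is there, try washing the immobilized protein with CHAPS. Remove the detergent, recheck lipid content and integrity, and rescan. Blobs that go away and come back with added lipid are very probably lipid. Fixed, domain-sized blobs in a sample that passes sensitive lipid tests are probably protein.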